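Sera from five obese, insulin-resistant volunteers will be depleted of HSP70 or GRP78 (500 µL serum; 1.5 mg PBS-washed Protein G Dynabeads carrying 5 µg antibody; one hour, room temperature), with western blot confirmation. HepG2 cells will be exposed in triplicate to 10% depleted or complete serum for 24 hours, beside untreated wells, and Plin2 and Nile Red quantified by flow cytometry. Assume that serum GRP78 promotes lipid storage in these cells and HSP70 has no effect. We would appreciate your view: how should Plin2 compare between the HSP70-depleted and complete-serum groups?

Let's ask what the depletion changes besides HSP70, since the complete serum never meets the beads. Protein G binds human IgG, but 1.5 mg of beads holds only roughly 10 to 15 µg, while 500 µL of serum contains about 5 mg. We'd remove around 0.3% at most, far too little to matter.

What might we add? Even if all 5 µg of antibody came off, we'd have 1 µg/mL in the culture, against roughly 1,000 µg/mL of the donor's own IgG. Washing removes the storage buffer, and a few microlitres of residual PBS dilutes the serum by about 1%. Neither should shift Plin2 appreciably.

The more relevant question is whether we also remove GRP78, which belongs to the HSP70 family. A broadly reactive antibody could do that and lower Plin2, making HSP70 look active. But we'd need to lose a substantial share of the GRP78, and antibodies specific for inducible HSP70 generally distinguish the two. Nothing here suggests a pan-family reagent, and we can confirm it by probing the HSP70-depleted serum for GRP78 on the planned blots.

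So we expect Plin2 to be about the same with HSP70-depleted and complete serum, because both retain the GRP78 that promotes storage. Both should lie above the untreated wells, while GRP78 depletion should lower Plin2, with Nile Red following the same pattern.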